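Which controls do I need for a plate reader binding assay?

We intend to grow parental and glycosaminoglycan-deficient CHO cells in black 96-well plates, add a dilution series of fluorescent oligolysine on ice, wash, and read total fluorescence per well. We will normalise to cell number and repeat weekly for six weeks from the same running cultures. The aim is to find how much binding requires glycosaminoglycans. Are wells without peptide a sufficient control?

Your reader gives one number per well, so it cannot distinguish modest binding on every mutant cell from bright binding on a subset. Peptide-free wells and cell counts won't separate those cases either.

That matters because cells making heparan sulfate can overrun a deficient culture in weeks. The known case is one pgsB-618 stock, which is reason enough to examine yours. Taking a fraction f to bind like the parent, your measured difference equals the true difference multiplied by (1 − f). Replicate wells could agree beautifully while missing most of the effect.

Each week, set aside cells of both lines from the passage being assayed and take them to a flow cytometer. After an hour's rest from trypsin, label them with anti-heparan sulfate antibody and a viability dye, keeping a secondary-only sample. You need a positive parent and no positive subset in the mutant.

Use plates only from passages that meet this standard, and restart with a negative subclone or verified replacement as soon as the mutant proves mixed.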